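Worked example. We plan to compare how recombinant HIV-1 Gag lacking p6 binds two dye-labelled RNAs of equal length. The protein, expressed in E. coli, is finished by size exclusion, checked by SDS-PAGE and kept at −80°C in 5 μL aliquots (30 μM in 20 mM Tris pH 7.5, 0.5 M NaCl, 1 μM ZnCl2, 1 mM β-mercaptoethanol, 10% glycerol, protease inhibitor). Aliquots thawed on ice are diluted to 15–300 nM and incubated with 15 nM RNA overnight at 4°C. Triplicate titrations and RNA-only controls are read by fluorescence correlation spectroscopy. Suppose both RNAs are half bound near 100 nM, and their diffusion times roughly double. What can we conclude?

I first wonder whether the protein survives storage. Freezing aliquots works best for soluble proteins that do not readily self-associate, whereas Gag is built to assemble. However, its assembly is favoured by nucleic acid and lower salt, and this stock is size-purified and held in 0.5 M NaCl with glycerol, zinc and reductant. Small aliquots thawed on ice should largely stay soluble. A modest inactive fraction would shift both midpoints together, while substantial RNA-binding aggregates would tend to give bright spikes and long, erratic diffusion times. A simple doubling gives me little reason to suspect them.

Next I consider converting diffusion into mass, which assumes compact particles of constant shape. Doubling would then imply roughly eight times the mass, but RNA is flexible and Gag can compact it. That prevents me from counting bound proteins, though I can still compare the titrations.

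I conclude that Gag binds both RNAs with similar apparent affinity under these conditions, with half binding near 100 nM total protein and roughly doubled hydrodynamic radii. That midpoint is not a single-site dissociation constant, since several Gag molecules may bind each RNA. Electrostatic binding can also mask sequence preferences, so testing selectivity would take added salt or competitor RNA.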